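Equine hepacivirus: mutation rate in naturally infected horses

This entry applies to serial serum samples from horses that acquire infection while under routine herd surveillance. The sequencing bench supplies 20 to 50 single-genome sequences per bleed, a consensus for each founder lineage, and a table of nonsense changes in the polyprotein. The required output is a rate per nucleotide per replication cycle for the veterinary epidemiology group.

Totalling the table's rows can overstate the rate, because one defective genome may leave descendants that are sampled repeatedly.

1. Inspect tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts. Editing recurs independently, so analyse any such target sites separately and combine their repeats only when descent is supported.
2. Merge all bleeds from each horse, because a stop can outlast the sampling interval.
3. Enter each remaining position and substitution once per horse and founder lineage to obtain N. At this depth, ordinary copying errors almost never coincide. Do not apply this rule automatically to deep sequencing, where they do.
4. Add up the possible stop-creating substitutions at retained sites in every genome to obtain T. Identical genomes count because each could have revealed a mutation.
5. Calculate 3N/T with exact Poisson limits, since events are few. Treat it as probably high, because inherited singletons and reverse transcription errors remain.
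6. Record the repeats and the row-total estimate so readers can see the difference. Evidence for persistence in horses is thin, so check for stops spanning bleeds and sharing linked mutations.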